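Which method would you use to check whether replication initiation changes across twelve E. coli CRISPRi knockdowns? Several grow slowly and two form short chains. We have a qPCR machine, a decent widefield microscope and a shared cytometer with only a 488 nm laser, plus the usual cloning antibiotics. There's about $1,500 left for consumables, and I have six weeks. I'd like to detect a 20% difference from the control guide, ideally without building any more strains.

I would use rifampicin and cephalexin runout with flow cytometry, staining with PicoGreen or SYTOX Green, both of which suit a 488 nm laser. It needs no new strains and can resolve a 20% change in origins per cell. The drugs, dye and RNase should fit your budget, but check the cytometer fees.

Grow the strains in minimal glucose with casamino acids, induce for a consistent number of doublings (five or six is a reasonable start), and dilute to keep them exponential. At OD600 0.15, fix an untreated sample, freeze a pellet, and give the rest 300 µg/mL rifampicin and 10 to 15 µg/mL cephalexin. Shake for four hours, also trying six for slow strains, then fix in 70% ethanol, treat with RNase A, stain and collect 30,000 events.

Buy cephalexin, since ampicillin tends to lyse cells. Buy rifampicin too, since chloramphenicol can let initiation continue longer and inflate counts by about as much as your target effect, even with clean peaks. That bias may not occur everywhere, so compare both on a split culture before substituting.

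Slow growth changes origin number by itself, so record doubling times and measure untreated cell sizes on the microscope. Compare origins per cell volume as well as per cell, and grow the control guide in two or three poorer media to see what slowing alone does.

For the two chain formers, the cytometer counts each chain as one event. Use oriC/ter qPCR on the frozen pellets for these and for any strain whose runout fails, normalising to stationary-phase control DNA. That ratio also depends on fork speed and growth rate, and 20% is near its practical limit, so treat it as supporting evidence alongside DAPI imaging of DNA per unit length. Sequencing-based marker frequency is more precise if money remains for a few important hits.

Spend the first two weeks piloting the control, one slow strain and one chain former. Use the next three for four biological replicates, with the control guide in every batch, and keep the last for repeats. Fixed cells keep for weeks at 4°C, so you can combine cytometer bookings.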